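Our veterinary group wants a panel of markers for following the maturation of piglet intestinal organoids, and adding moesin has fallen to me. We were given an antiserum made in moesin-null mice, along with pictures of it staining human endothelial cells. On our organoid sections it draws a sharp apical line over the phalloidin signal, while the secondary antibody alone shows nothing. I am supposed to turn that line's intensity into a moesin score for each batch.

Human endothelium cannot tell me what piglet gut expresses. Intestinal epithelium is generally rich in ezrin, a moesin paralog that concentrates exactly where I see this line. Although the immunized mice had their own ezrin and radixin, tolerance is no assurance against antibodies to those proteins, much less to the pig versions. My secondary-only control cannot test this.

Moesin's share of the signal is roughly T/(T + rP), with T for moesin abundance, P for ezrin abundance and r for relative reactivity toward ezrin. With T near zero, I could be scoring ezrin alone.

So my priority is a blot of our own organoids, at the stages we score, beside pig spleen. I will probe for all three proteins and calibrate each against purified standards. Next I will verify separate moesin and ezrin knockdowns, use them to assign the bands, and stain them alongside controls. If the line fades only with ezrin, I can try adsorbing the serum against ezrin and validating it again. If moesin is undetectable, traces may remain, but it stays off the panel.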